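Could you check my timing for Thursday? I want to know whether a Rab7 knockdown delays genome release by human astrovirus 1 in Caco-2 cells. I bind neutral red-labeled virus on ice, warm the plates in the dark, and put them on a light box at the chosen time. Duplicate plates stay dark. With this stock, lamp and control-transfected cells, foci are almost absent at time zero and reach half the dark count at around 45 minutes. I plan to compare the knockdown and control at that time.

These foci come from virus that released its genome before illumination and so lost its sensitivity to light. A release half-time can be much too short when borrowed for an experiment stopped with neutralizing antibody, because escape from antibody may take far longer. You stop with light, and your timing comes from that same procedure, so go ahead at 45 minutes.

Illuminate both groups identically, divide each count by its own dark control, and compare across independent replicates. A lower fraction in the knockdown supports delayed genome release.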